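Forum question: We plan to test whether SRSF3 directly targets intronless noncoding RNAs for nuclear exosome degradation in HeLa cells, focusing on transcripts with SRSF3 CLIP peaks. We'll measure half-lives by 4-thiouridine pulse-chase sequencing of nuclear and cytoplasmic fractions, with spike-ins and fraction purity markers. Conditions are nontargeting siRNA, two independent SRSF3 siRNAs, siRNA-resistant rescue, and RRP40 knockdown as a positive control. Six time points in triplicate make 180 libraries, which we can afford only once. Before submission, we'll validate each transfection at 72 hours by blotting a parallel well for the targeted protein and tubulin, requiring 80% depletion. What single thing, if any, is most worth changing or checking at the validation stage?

Your blots will show that the knockdowns worked, so the issue is what else could lengthen half-lives in a sample that passes. 4-thiouridine can disturb rRNA synthesis and splicing at high exposure, and transfection stresses cells, but your nontargeting arm shares both treatments. Two siRNAs and a rescue cover off-target silencing. Purity markers cover fraction leakage, and spike-ins cover global shifts in RNA content. Losing SRSF3 can also impair export, making nuclear retention resemble stabilization, but measuring both fractions helps you separate those.

The harder problem is what else 72 hours without SRSF3 does. It regulates splicing, polyadenylation and export of many mRNAs, and its loss slows proliferation. If that lowers an exosome subunit or adaptor, your transcripts would be stabilized without SRSF3 ever having recruited the exosome to them. Both siRNAs would agree, the rescue would reverse the effect, and the result would resemble RRP40 knockdown. I don't know that this happens in your cells, but blotting only the targeted protein and tubulin cannot detect it.

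CLIP peaks don't settle the matter, because binding need not cause decay. Unbound exosome substrates in your sequencing data could reveal a general defect, but only after you had spent all 180 libraries.

I would therefore extend the validation blot to the nuclear decay machinery in the SRSF3-depleted samples, alongside control and rescue. Probe RRP40, the nucleases DIS3 and EXOSC10, MTR4, and the adaptor components RBM7, ZCCHC8 and ZFC3H1. If those hold steady, submit, since the most obvious indirect route is then much less likely. If any falls reproducibly, shorten the knockdown until SRSF3 is depleted while they remain intact. Without that check, you risk spending your only run on a general loss of exosome function that looks like direct targeting.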